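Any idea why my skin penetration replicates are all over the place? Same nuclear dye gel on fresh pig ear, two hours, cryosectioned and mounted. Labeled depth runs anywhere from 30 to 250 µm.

My best bet is that you're mixing penetration through intact skin with entry through follicles or damaged barrier. Most nuclear dyes cross intact stratum corneum poorly, so 30 µm is plausible, while 250 µm is well into the dermis and suggests a shortcut. Dye spreading after sectioning is the next suspect, followed by oblique cutting and uneven dosing.

Compare your deepest and shallowest sections with brightfield first. Deep labeling around hairs or nicks points to shortcuts, and neighboring sections may reveal a follicle just out of plane. If the epidermis also looks unusually thick, the cut is probably oblique. If whole pieces label deeply, sort the results by ear and check their handling.

Get unscalded ears, clip rather than shave, and use the same region of the outer ear. Screen pieces by transepidermal water loss or electrical resistance if you can. Apply a weighed dose inside a ring, well away from cut edges, with consistent occlusion and the skin surface at 32°C.

At two hours, wipe off the gel, rinse briefly, blot, and snap freeze a punch from the center. Embed it on edge and cut 10 µm sections, oriented so the blade doesn't drag surface dye into the dermis. Image one immediately while dry, then mount it and image again. If the front moves, measure dry sections from then on, because aqueous mountant lets free dye reach deeper nuclei.

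For the next run, use three pieces from each of at least three pigs, plus a blank gel control to set the threshold and a tape-stripped piece to show what barrier failure looks like. Keep exposure fixed, measure perpendicular to the surface at regular intervals, and take a median per piece, scoring follicles separately. If depth is still noisy, compare intensity profiles against depth, which are much less sensitive to one stray nucleus.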